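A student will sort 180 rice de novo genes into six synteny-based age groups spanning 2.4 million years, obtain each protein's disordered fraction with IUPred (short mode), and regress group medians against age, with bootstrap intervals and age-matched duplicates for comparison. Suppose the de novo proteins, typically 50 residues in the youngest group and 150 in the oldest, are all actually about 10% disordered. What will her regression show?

A constant true disorder of 10% would give a flat regression only if IUPred erred equally in every age group. The groups differ threefold in length, however, and short mode tends to score residues near both chain ends as disordered, reflecting the frayed termini of crystal structures. That contributes a roughly fixed number of residues per protein, which becomes a larger fraction in a shorter chain.

As a rough illustration, suppose the two ends together add five to ten falsely disordered residues. A 50-residue protein then reads 20 to 30% disordered, while a 150-residue protein reads about 13 to 17%. The resulting gap of roughly 7 to 13 percentage points is as large as the true disorder itself.

Neither safeguard removes this. Medians and bootstrap intervals retain a bias shared by the proteins within a group, and may make the trend look convincing. The duplicates are matched for age but are generally much longer, with no comparable lengthening across groups. Their terminal contribution will be small and steady, making the decline appear specific to de novo genes.

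Her regression will most likely show disorder falling with age, by roughly 3 to 5 percentage points per million years, against a fairly flat line for duplicates. This would mimic young proteins evolving order although their disorder is unchanged. She should rescore with terminal residues excluded, compare long mode, and run duplicate fragments cut to matching lengths. If those fragments reproduce the slope and trimming flattens it, length explains the trend.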